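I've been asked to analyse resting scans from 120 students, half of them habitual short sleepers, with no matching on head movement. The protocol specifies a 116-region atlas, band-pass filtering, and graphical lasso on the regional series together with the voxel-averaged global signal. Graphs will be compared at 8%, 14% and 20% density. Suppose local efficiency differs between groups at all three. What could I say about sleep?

Agreement at three settings would feel convincing, but all three trust the same thing: that putting a confound into a regularised model controls for it. Regularisation deliberately underestimates coefficients, and an underestimated coefficient can subtract too little.

My confound is the global signal. Nobody has established that this is the reason, but as an additional node it leaves graph metrics just as tied to motion as before, whether it averages voxels or regions. And my densities all fall in the band, about 5–25%, where graphical lasso is sensitive to motion. If short sleepers move more, I could be reporting one artefact three times.

I could therefore claim a group difference, but not yet a neural one. Regressing out the global signal before estimation does reduce the motion relationships, so I'll do that to every regional series and fit the residuals. I'll keep an unregressed version too, as the regression can distort group contrasts. In both I'll extend the densities to 50%, to cover the denser graphs where motion matters little, and model local efficiency on group, mean displacement and mean connectivity.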